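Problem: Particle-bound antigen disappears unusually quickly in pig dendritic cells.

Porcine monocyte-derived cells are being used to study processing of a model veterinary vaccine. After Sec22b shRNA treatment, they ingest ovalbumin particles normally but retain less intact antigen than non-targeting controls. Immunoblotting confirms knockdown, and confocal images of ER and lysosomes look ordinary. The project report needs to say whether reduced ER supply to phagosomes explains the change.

Most people would first repeat the ER and LAMP1 stains, then blame ER supply if nothing else looked wrong. However, normal cellular LAMP1 does not establish normal phagosome maturation. Sec22b shRNA can also remove most storage endosomes without disturbing either stain. These endosomes contain syntaxin 6 and the aminopeptidase IRAP, whose absence is sufficient to speed antigen destruction and reduce cross-presentation.

Check this compartment first:

1. Using antibodies validated in pig cells, stain Sec22b together with IRAP, syntaxin 6, GM130 and either LAMP1 or TAP1, splitting panels as needed. Add EEA1 if there is room.
2. Image at least ten confocal planes per stack. Avoid saturation and keep settings fixed across conditions.
3. Graph each cell's mean marker signal against its residual Sec22b. Strong positive relationships for both IRAP and syntaxin 6 are the main warning. EEA1 should track weakly, GM130 may track inversely, and LAMP1 or TAP1 should stay flat.
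4. Account for the trans-Golgi pool of syntaxin 6. Calculate integrated density divided by area outside and inside the Golgi on sum projections. A changed outside-to-inside ratio indicates altered distribution, whereas proportional decreases indicate overall loss.

If the compartment is depleted, continue:

5. Feed ovalbumin beads for 20 minutes, chase for zero or 40 minutes, and isolate phagosomes. Use flow cytometry to look for premature LAMP1 and Rab7 acquisition and faster ovalbumin loss.
6. Assess ER supply through phagosomal calnexin or TAP. Include IRAP-knockout cells where feasible, since inhibiting the enzyme does not reproduce the maturation change.
7. Test whether hairpin-resistant Sec22b restores the endosomes and antigen handling, including presentation if measurable, or verify by Sec22b knockout.

Evidence for this depletion is limited to mouse cells and one unrescued hairpin with reported off-target effects. Finding it in pig cells would identify a competing explanation without proving causation. Normal levels of both markers make that explanation unlikely.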